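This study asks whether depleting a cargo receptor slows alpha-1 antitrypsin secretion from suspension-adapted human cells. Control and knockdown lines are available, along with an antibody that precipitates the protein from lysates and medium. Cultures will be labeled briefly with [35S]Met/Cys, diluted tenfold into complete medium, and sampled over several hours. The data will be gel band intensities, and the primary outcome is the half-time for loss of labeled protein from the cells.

The analysis is valid only if no further label enters the protein after time zero. Otherwise synthesis offsets secretion and the reference value is too low, which lengthens the apparent half-time. Incorporation can outlast dilution by up to 30 minutes in some trypanosome lines. That observation has little replication and may not apply to human cells, so a pilot will settle the chase conditions.

**Pilot.** Both lines will be chased with and without cycloheximide and sampled at 0, 5, 10, 20 and 30 minutes. We will test final doses of 10–100 µg/mL and identify the smallest that ends incorporation. After a pulse of about 15 minutes, cultures will receive nine volumes of prewarmed medium, with any drug added in advance. The zero sample will go on ice immediately after mixing.

**Decision rule.** We will sum the immunoprecipitated cellular and secreted signals. A sustained increase without drug in either line commits both lines to cycloheximide. A constant sum in both means that dilution alone will be used. A decrease will prompt checks for degradation and recovery losses. We will not substitute peak normalization or exclusion of early samples, because protein is moving through the pathway during that interval.

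**Estimation.** Three biological replicates will be followed for about four hours. An acceptable run will show no early gain in cellular signal, and secreted protein will build up as cellular protein declines. We will fit the retained fraction to F(t) = exp(−kt), check that this curve describes the data, and report ln(2)/k with a confidence interval for each line.

**Interpretation.** The half-time describes the whole route out of the cell, so it cannot isolate ER exit. Estimates longer than the chase will be flagged as imprecise. Since a translation inhibitor could itself change secretion, we will compare later decay rates in treated and untreated cultures and qualify any comparison with inhibitor-free values.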